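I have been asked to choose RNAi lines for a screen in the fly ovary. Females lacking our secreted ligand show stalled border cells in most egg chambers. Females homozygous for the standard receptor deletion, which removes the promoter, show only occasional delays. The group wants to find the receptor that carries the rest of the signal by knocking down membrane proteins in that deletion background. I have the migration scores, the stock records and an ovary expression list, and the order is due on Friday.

The whole screen rests on that deletion making no receptor. Its coding sequence is intact, so a little transcription could supply enough protein to move most clusters. There may be no second receptor to find. Hits would also be hard to interpret, because genes in either the same pathway or a parallel one can enhance a partial allele.

The records show no protein test in ovaries, so I will hold the order and blot mutant and wild-type ovaries, adding a confirmed null if one exists to identify background bands. I need to check which isoforms the antibody sees.

Unless that settles the matter, I will delete the coding region and verify that the protein is gone. Then I will score the new null, the old deletion, the ligand null and wild type together, recording how often clusters stall and how far they travel. A second border cell marker and a rescue construct will check the result.

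If the new null matches the ligand mutant, the reason for this screen disappears. If it stays milder, I will order the lines and screen in the verified null.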